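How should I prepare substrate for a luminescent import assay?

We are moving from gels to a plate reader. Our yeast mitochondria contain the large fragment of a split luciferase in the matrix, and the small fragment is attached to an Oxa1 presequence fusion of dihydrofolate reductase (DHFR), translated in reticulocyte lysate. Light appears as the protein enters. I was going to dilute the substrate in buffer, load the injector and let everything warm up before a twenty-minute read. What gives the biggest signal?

Leave the substrate in neat lysate and add it directly to wells that already contain mitochondria. Oxa1-DHFR that is heavily diluted and warmed can aggregate in about ten minutes, so your injector could be delivering clumps.

Don't try to solve that with ammonium sulfate precipitation and urea. This strong presequence benefits from lysate factors, including TOMM34, and their removal probably explains why denaturing it can reduce uptake. That applies whatever detector you use.

Equilibrate the mitochondria for ten minutes at 30°C with 2 mM each of ATP and NADH, plus your luciferase substrate. Pipette in lysate to 1%, mix and read immediately. Then adjust lysate and mitochondria until the signal plateaus, including wells without membrane potential as background. If you must predilute, supply 3 mg/ml purified TOMM34. Albumin won't do the same job.

The evidence comes from a few simple DHFR fusions, so test your tagged version both untreated and denatured, using one translation. Compare protease-protected mature bands on a blot, since haemoglobin and urea can themselves alter the light reading.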